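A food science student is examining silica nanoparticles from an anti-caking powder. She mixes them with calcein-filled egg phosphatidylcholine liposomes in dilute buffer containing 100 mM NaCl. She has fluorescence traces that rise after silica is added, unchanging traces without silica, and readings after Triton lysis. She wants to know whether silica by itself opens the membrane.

**1. Do her controls show that silica is sufficient?**

No. They show that saline alone does not release dye, but silica was never tested without saline. Leakage can require both particles and salt, as it does with citrate-stabilised gold on fluid phosphocholine vesicles. Whether her silica behaves likewise has to be checked.

**2. What should she run next?**

She should replace NaCl with sucrose and test both media side by side, each with and without silica. The liposome batch, particle-to-lipid ratio, buffer and pH stay fixed, and both media match the internal osmolarity. Percentage release is 100 × (F − Fblank)/(FTriton − Fblank), using the blank for that medium. A further pair with neither osmolyte checks for protection by sucrose, with its silica-free sample measuring osmotic leakage.

**3. How should she interpret the outcome?**

If dye escapes in both media, silica does not need added salt to cause leakage. If it escapes only in NaCl, she should call the effect salt-dependent. An unchanging sucrose trace would not exclude binding, which she must measure separately.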